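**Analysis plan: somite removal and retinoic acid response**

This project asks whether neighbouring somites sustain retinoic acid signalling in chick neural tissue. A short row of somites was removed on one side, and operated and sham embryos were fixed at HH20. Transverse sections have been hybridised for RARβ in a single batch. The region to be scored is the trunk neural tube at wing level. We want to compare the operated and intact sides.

We will use RARβ as planned. It underreports retinoic acid activity in the late tailbud, where Crabp2 is needed and trunk staining gives false reassurance. These sections, however, come from trunk neural tube, where RARβ is a useful readout, so no replacement probe is required.

With treatment labels hidden, we will grade staining in each half of the neural tube, compare sides within each embryo, and check the differences against shams. Each embryo counts as one replicate. Consistently weaker staining on the operated side will indicate reduced signalling, without implying a concentration.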